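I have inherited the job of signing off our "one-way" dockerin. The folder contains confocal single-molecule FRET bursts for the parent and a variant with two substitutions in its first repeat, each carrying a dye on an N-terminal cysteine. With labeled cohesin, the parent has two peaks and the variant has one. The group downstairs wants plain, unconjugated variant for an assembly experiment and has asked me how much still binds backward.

What has actually been tested? Only the substitutions plus a fluorophore. That fluorophore could be crowded in the backward complex, terminus or not, and be doing much of the work. The parent's two peaks don't exclude this, and more bursts won't help. Downstairs could receive something that mostly binds backward.

I need to split the variant preparation, label half, and compare the halves without relying on fluorescence. I'll include both forms of the parent, but they can't stand in for the variant because the effects may not add.

If the orientations respond differently to force, AFM will do. I'll tether at defined sites, keep curves showing both partners' marker domains, and sort by the full curve. The fractions should hold across speeds. I'll also vary contact time in case I'm seeing association rates.

With b as the backward fraction, I'll compute b/(1−b). Dividing labeled by unlabeled odds isolates the dye, and dividing unlabeled variant by unlabeled parent isolates the substitutions.

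They will get the unlabeled number. Today I can only say it lies between almost none and nearly the parent's share.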